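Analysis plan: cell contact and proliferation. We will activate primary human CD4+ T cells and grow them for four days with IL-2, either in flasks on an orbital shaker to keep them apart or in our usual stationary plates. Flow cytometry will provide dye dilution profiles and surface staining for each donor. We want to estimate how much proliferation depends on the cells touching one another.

The analysis will begin with CD25 and ICAM-1. Both can fall when these cells are rocked for days, even with IL-2, and the same concern applies to orbital shaking. Because CD25 is part of the high-affinity IL-2 receptor, assigning the whole proliferation gap to contact could overstate its role. Results differ between labs, so we will measure the shift on our shaker.

For three pilot donors, we will divide one activated pool each between identical stationary and shaken flasks, matching volume, density and feeding. Our usual plates will form a third arm, since vessel geometry might also affect the markers. We will confirm that shaking reduces clusters and preserves viability.

Staining will take place at the split, at 48 hours and on day four. For each donor and marker, we will compute log2(shaken intensity / stationary intensity) across all live cells. The mean and spread will set final donor numbers.

If neither vessel nor motion shifts the markers, we will retain the original comparison. If only the vessel matters, we will compare flasks alone. If shaking moves either marker, we will report the proliferation gap as potentially reflecting agitation and cell state as well as contact.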